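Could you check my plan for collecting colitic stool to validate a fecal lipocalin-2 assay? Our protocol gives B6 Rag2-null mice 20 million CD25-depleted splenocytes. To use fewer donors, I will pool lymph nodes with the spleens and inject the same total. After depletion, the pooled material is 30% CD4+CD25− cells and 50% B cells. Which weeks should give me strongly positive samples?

Possibly none. Your mixture delivers 20 million × 0.30 = 6 million CD4 cells, as many as roughly 40 million splenocytes, plus 10 million B cells. Together with Foxp3+ cells missed by CD25 depletion, those numbers can regenerate enough regulatory T cells to keep the gut healthy. Set the injection by absolute CD4 number instead: 3 million ÷ 0.30 = 10 million pooled cells. I am extrapolating from sparse evidence on spleen preparations, so run a few mice alongside your standard protocol, and verify inflammation microscopically near day 28 before labeling stool positive.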